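A root bacterium that yields few colonies on antibiotic plates is easily dismissed as a poor competitor. It may be thriving. Some wild Rhizobium strains lose their resistance plasmid while growing without antibiotic, leaving descendants that the plates never count.

Yeast counts can err the other way. After induced chromosome shuffling, stress-tolerant colonies look like successful rearrangements, though many are unchanged, probably because shuffling harms the cells that undergo it. Both counts assume that a population stays as intended while it grows.

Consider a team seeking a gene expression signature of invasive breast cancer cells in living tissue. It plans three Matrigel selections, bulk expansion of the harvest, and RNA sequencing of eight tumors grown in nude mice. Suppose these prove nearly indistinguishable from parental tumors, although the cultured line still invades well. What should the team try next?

Here too, many generations lie between preparation and measurement, enough for cells without the chosen property to become the majority. The mouse, like the root, doesn't enforce the original selection. Unlike the bacteria, though, these cells needn't lose anything, because enrichment leaves ordinary cells in the mixture. If those prevail, deeper sequencing would merely compare parental cells with themselves, and a real signature could be written off.

A line can keep its invasiveness for months while parental-like members produce almost all its tumors. How often is unknown, so the team should take a census. It needs an inherited marker, such as DNA content, backed by a distinguishing copy-number change. It should then compare the selected cells' proportion at injection with their proportion among each tumor's human nuclei. If they have vanished, the next move is to purify them, retest invasion and inject them separately.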